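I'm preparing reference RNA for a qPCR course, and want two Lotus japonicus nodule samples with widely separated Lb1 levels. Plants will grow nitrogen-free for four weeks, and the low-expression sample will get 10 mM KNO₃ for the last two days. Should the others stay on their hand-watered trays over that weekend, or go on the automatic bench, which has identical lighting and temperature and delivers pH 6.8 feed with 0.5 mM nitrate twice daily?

One of your options exposes the reference to the very agent that is supposed to create the contrast. A sample that picks up the stimulus from its environment drifts toward the treated state, and the two ends of your scale move together.

People who calibrate molecular distance measurements run into this with maltose-binding protein, which should be open until maltose closes it. Made in mammalian cells, it can be closed from the outset, probably by a host ligand, so that their "open" standard is wrong.

The automatic bench would do a partial version of this to your high-expression standard. Your students would see a narrower gap, and would take a repressed sample for an untreated one.

Keep the hand-watered trays. Feeds often include 0.5 mM nitrate because it doesn't inhibit nodulation, but over two days it costs Lotus nodules about 60% of their Lb1 transcript, shrinking your fold difference roughly 2.6-fold. Use nitrogen-free solution right up to harvest, since effective nodules will provide the nitrogen, and collect both samples on the same day. If you do put spare plants on the bench, extract them separately and label that RNA as a 0.5 mM nitrate treatment.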